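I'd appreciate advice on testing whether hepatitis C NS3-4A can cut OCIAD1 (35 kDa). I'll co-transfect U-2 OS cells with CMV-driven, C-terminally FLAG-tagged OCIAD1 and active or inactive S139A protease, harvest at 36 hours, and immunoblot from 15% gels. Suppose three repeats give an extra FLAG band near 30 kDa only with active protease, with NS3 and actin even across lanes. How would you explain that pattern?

An anti-FLAG blot detects only species that retain the C-terminal tag. A band near 30 kDa therefore most simply represents OCIAD1 lacking about 5 kDa from its N-terminus, or roughly 40 to 45 residues. The small released piece has no tag and would be invisible.

Overexpression can itself produce shorter species through internal translation initiation or breakdown by cellular proteases. However, the S139A samples have the same OCIAD1 construct, the same transfection burden and comparable NS3. If protease activity were irrelevant, the band would appear in those lanes too. Its repeated absence excludes an ordinary expression artefact as a reasonable explanation.

Active NS3-4A could instead act through a host protease. That is not strictly excluded in intact cells, but it requires an additional, unobserved step. A single discrete product from a membrane-associated protein is just what a membrane-anchored, sequence-selective protease would be expected to make, so direct cutting is more economical.

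High concentrations might also permit a cleavage that is inefficient at natural levels. This limits conclusions about how much endogenous OCIAD1 is cut in infected liver cells, but the question here is whether the protease can cut it, and co-expression is a suitable test of that.

The pattern is best explained by NS3-4A cleaving OCIAD1 near its N-terminus, in a reaction requiring the catalytic serine and leaving a stable, FLAG-tagged C-terminal fragment of about 30 kDa. Any remaining 35 kDa band represents uncut protein. Since NS3-4A prefers to cut after cysteine, substituting a candidate cysteine around residue 40 of OCIAD1 and looking for loss of the fragment is the natural way to locate the site. Purified components would formally establish directness, and blotting endogenous OCIAD1 would extend the finding to natural substrate levels.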